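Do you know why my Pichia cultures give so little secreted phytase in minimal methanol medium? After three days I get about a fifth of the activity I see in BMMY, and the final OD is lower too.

My first suspect is pH, if your minimal methanol medium is unbuffered. Pichia acidifies the medium as it consumes ammonium, often to pH 3 or below, which slows growth and can leave secreted protein inactivated or degraded. BMMY is buffered at pH 6. Measure the pH of a spent culture, and if it has dropped, switch to BMM, which contains 100 mM potassium phosphate at pH 6. Check it daily and readjust as needed.

Next comes nutrition, which is the leading explanation if you already buffer. Yeast extract and peptone support more biomass and supply amino acids for protein synthesis, so some gap is normal. Divide activity by OD for both media. If the values are similar, you mainly need more cells, so grow them on glycerol and resuspend at a higher density, around OD 10. Make sure the medium has 0.4 mg/L biotin and that your YNB includes ammonium sulfate. If your host is X-33, which grows slowly without histidine despite its wild-type label, try adding 40 mg/L to both preculture and induction medium, or more for dense cultures (roughly 10 to 15 mg per gram of expected dry cells).

The third candidate is proteolysis, since peptone helps shield secreted proteins. Adding 1% casamino acids and inducing at 20 to 25 °C often helps. Look for smaller fragments on a gel of daily supernatants, treating with Endo H first because glycosylated phytase tends to smear. Activity that peaks and then falls also points to loss after secretion.

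For the next attempt, split one preculture into your current medium, BMM, BMM with casamino acids, and BMMY, all at the same OD. Use baffled flasks filled to 10 to 20%, feed 0.5% methanol daily (twice daily for dense cultures), and record pH, OD and activity each day. Recovery in BMM implicates pH, while a further gain with casamino acids points to nutrition or proteases. If you don't need a defined medium, staying with BMMY is perfectly reasonable.

Before assaying, desalt all the supernatants into assay buffer. Medium phosphate gives a large background in phosphate release assays and can inhibit phytase, so it could be distorting your fivefold difference.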